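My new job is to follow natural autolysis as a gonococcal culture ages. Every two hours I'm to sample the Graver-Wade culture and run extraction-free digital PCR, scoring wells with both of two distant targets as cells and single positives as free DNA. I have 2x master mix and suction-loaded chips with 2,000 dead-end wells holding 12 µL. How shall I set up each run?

Inhibition by unpurified medium comes to mind first, but Graver-Wade is compatible with PCR.

More awkward is that I'm measuring breakage with reagents that can themselves break things. Whatever an assay damages before recording its state gets scored as having arrived damaged. Here the record is made when material enters a well, and alkaline PCR mix can lyse gonococci. In a premix, cells would shed DNA that spreads into separate wells, and I'd credit the culture with autolysis that I had caused. Adding cells last and hurrying would only shorten the exposure.

So the cells must be confined before they meet the mix, leaving both targets in one well even if they then burst. At each time point I'll dilute in fresh Graver-Wade and load 2.5 µL, containing roughly 250 colony-forming units, by itself. Next comes 8 µL of cell-free mix containing 5 µL of 2x master mix, and then, immediately, the oil.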